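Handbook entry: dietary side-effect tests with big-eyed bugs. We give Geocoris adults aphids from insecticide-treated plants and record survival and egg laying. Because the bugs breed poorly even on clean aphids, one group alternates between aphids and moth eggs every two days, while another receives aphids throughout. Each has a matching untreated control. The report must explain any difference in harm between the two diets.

A quick reading would credit milder harm under alternation to better-fed bugs tolerating half the dose. They may have swallowed far less than half, because egg-fed bugs can largely wait out short spells of poor prey.

1. Offer equal, surplus aphid numbers and count survivors at each change over several cycles, because the schedule does not reveal intake. Start half the alternating dishes on each food to balance order.
2. Record bug deaths and run predator-free dishes, since dead predators and lost aphids distort consumption.
3. Divide consumption per aphid period under alternation by aphid-only consumption to obtain r. Plan on roughly 0.3, but trust your counts, as that figure comes from another predator.
4. Multiply r by the fraction of time on aphids. Thus 0.3 × 0.5 suggests 15% of the dose, if aphids are eaten equally completely. Avoidance alone could then explain milder harm.
5. Include eggs alone, no food, and eggs alternating with no food. If the last matches alternation with clean aphids, aphids add little nourishment.
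6. Report exclusive feeding as the worst case, and remember that reduced exposure can still harm.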